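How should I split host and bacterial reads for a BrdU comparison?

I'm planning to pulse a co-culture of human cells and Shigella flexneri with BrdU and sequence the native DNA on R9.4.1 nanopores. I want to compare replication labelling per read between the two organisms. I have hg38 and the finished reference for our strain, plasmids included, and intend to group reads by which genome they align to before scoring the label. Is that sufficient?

Yes, alignment is enough for this comparison.

The case that needs more is de novo assembly. With Shigella in cultured human cells, reads that merely fail to match the host still include human material. Assembling them all produces false plasmids from human repeats, along with a chromosome tangled with the largest plasmid. For that job, you would follow host subtraction by selecting reads bearing Dam 6-methyladenine, to get positive evidence that they are bacterial.

Your design already has positive evidence. A read enters your bacterial group because it matches the known Shigella genome, and you are assembling nothing. Here is how to proceed.

1. Basecall the run and keep the raw signal, which the BrdU caller will need. Apply your usual quality filter to all the reads.
2. Combine hg38 with the Shigella chromosome and plasmids in one reference, and align against that so each read can find its best match.
3. Assign each read by its primary alignment, using your normal mapping-quality criterion. Count it once, even if it has secondary or supplementary alignments.
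4. Leave unmapped and ambiguous reads out of both groups. A read that matches neither reference has not been assigned to either organism.
5. Call BrdU on both groups with the same model and settings.
6. Calculate the fraction of scored thymidine positions called as BrdU in each read, and compare the distributions. Use an unlabelled co-culture, processed the same way, to see the background for each genome.

A Dam filter would only throw away usable bacterial reads, particularly short ones and those with few recognition sites, when their origin is already clear from where they map. Go ahead and group the reads by alignment as you planned.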